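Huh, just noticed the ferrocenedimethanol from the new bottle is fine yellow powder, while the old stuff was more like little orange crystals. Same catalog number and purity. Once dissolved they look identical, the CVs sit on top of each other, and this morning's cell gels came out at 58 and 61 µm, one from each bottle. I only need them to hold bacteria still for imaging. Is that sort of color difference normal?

Yes, that's normal. Ferrocene compounds commonly range from yellow to orange, and the shade depends a lot on particle size. Fine powder scatters more light and looks pale yellow, while light travels farther through larger crystals and gives a deeper orange. The two lots were probably just crystallized or milled differently.

You've also already done the checks that matter. Overlapping CVs show that you have essentially the same concentration of active mediator behaving the same way, and 58 versus 61 µm is within ordinary variation between gels. For holding bacteria still under the microscope, there's nothing more to test.

Use the new bottle at the same concentration, potential and deposition time. You may find that the powder dissolves faster and clings to the weighing boat a little more. Jot down the new lot number, keep it capped and stored as the label says, and carry on with your imaging.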